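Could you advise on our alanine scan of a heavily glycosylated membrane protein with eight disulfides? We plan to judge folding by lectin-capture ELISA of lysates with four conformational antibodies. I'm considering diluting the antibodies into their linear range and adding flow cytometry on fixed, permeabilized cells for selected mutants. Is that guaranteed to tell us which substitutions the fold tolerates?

No, but do both. ELISA alone can pass mutants that flow flags as misfolded. That happens in hepatitis C envelope protein and might in yours. Dilution may not remove the disagreement, neither format is known to be superior, and mutants passing both can still lose function.

After titrating, compare formats on about ten ELISA passes, including buried and conserved positions. Flag mutants when all four antibodies give under 50% of wild type. If calls agree, continue with ELISA, naming it and spot-checking crucial mutants. Otherwise, retest the region both ways and get stability or functional evidence before claiming tolerance.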